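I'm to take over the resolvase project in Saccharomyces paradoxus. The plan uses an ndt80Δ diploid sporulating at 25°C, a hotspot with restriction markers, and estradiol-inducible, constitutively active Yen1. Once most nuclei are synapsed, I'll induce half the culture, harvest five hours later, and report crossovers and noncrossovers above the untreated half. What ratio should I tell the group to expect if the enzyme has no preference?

The design treats arrested cells as a sealed store of substrate. Yet blocking the exit from a stage doesn't necessarily close the entrance to a pathway. If new material keeps coming in and maturing unaided, an added enzyme may take it partway, and the control will count product that the treated cells never got to make by themselves.

In S. cerevisiae, ndt80Δ cells keep making breaks and noncrossovers, and unbiased Yen1 looks nearly crossover-specific against an uninduced culture. That is probably because it also cleaves young intermediates that would have ended as noncrossovers. I suspect the same in this close relative, so I'll predict an inflated ratio without promising its size. We could easily mistake it for a species difference.

First I'll follow breaks and noncrossovers in untreated cells across those five hours. If breaks persist and noncrossovers climb, I need to stop breakage after the junctions have accumulated, and hold off induction until the background is still. I'd build Rec104-FRB anchor-away and try 1 µg/mL rapamycin when 80–85% of cells are fully synapsed. The one-hour wait used in S. cerevisiae may not transfer, so a pilot must show when junctions and both products flatten. I'll sample and induce at that time, then divide the subsequent crossover increase by the noncrossover increase in the same flask. That is the number I'd expect to be near one.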